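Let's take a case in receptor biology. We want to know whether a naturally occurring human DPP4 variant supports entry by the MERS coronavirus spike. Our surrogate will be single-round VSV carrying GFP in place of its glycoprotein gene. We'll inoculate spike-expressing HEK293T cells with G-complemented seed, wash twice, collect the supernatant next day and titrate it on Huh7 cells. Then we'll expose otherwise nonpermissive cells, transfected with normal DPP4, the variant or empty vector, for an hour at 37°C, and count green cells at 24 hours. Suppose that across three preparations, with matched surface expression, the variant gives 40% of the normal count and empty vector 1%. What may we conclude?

If your conclusion turned out to be wrong, the first step I would revisit is the G-complemented seed. Two washes can leave some behind, and those particles would turn cells green without using spike or DPP4. Titration on Huh7 cells would not distinguish them, since those cells admit both kinds of particle. Your empty-vector cells do distinguish them, though, because VSV G enters regardless of DPP4. Carryover would need to supply most of the variant's 40% to overturn the result, and it can account for only about 1%. Subtracting that background leaves the variant at about 39% of normal. Anti-G antibody during production could lower the background, but it would not change your interpretation.

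What the controls cannot see is how the size of the defect depends on the assay conditions. Transfection often gives more receptor than airway cells carry, and abundant receptor can compensate for weak binding even when expression is matched. Likewise, if the inoculum infects nearly every cell carrying normal DPP4, the counts will understate the difference. Either effect could make the variant look better than it would in tissue, but neither could create a signal 40 times background from a nonfunctional receptor. The virus also encodes no glycoprotein, so spread during the 24 hours will not inflate the count. A short inoculum dilution series would confirm that the percentage comes from the linear range.

You may conclude that the variant supports MERS spike-mediated entry, at reduced efficiency, giving about 40% of the normal level under these conditions. With surface expression matched, the reduction reflects poorer receptor function rather than less receptor. The experiment does not separate weaker binding from a later entry step, or establish how susceptible people carrying the variant would be.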